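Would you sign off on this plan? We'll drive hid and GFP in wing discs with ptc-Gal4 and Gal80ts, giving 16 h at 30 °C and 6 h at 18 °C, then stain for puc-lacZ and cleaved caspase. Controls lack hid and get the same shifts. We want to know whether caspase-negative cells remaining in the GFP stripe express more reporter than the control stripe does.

Reading a marker after lengthy, lethal treatment always makes me ask who might go uncounted, because cells near death can lose signals they once had. That happens on your schedule: puc-lacZ drops in dying cells, probably as part of their demise. Anyone mapping the whole response would wrongly assign it to survivors alone, and would need a 6 h pulse with 6 h of recovery to see both groups.

To distort an answer, though, the faded cells must belong to the population being asked about. Yours is the caspase-negative one, which you identify without using the reporter, and survivors do show induction after a long pulse and recovery. Dimness in their dying neighbours doesn't enter that comparison. Go ahead with the schedule and controls you have.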